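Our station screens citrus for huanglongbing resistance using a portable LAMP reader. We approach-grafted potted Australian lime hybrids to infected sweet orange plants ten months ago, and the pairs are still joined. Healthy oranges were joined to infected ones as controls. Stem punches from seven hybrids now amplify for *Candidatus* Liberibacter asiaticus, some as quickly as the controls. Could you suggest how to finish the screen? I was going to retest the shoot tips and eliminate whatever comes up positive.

Please don't eliminate on tip results. The attached orange can supply bacteria just as an infected rootstock would, and LAMP also amplifies DNA from dead cells. Even strongly positive tips may accompany negative leaves and wood that transmits nothing.

Confirm that each donor is infected, then give hybrids and controls the same follow-up. Test midribs and young flush repeatedly, without stem tissue, ideally across two years. Graft two apical pieces, 3–5 cm long, onto healthy sweet orange, assaying some of each piece. Prune the recipients' tips after three months and check their leaves at one and two years. Lastly, with the donor still attached, cut each test plant to 5 cm above the junction. Regrowth attracts bacteria, so test those leaves after 30 days.

Eliminate hybrids showing reproducible leaf infection or transmission similar to controls. Keep and monitor those with negative leaves, regrowth, and recipients, provided the controls become positive. Call them only apparently resistant. The evidence comes from limited qPCR work on rootstocks, so have your important LAMP negatives confirmed by qPCR.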